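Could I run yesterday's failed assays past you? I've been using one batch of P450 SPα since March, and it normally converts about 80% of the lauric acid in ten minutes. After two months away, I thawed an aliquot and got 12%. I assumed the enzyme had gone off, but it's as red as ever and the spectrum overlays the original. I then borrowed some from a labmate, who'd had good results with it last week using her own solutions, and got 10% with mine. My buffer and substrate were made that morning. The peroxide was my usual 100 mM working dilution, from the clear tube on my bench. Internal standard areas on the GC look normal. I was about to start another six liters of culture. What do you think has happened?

Your peroxide has almost certainly decomposed, so hold off on the six liters. Dilute hydrogen peroxide can lose much of its strength over two months in a clear tube, through light, warmth and trace metals. SPα needs one peroxide per product, so conversion stops when it runs out. The unchanged spectrum and the matching failure of your labmate's enzyme both suggest your protein is fine.

1. Make a fresh dilution from refrigerated 30% stock, which is about 9.8 M. Adding 10 µL to 970 µL of water gives 100 mM.
2. Dilute the old and new solutions tenfold and read them at 240 nm in quartz. A true 10 mM solution gives about 0.44 over 1 cm. If both read low, replace the stock bottle too.
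3. Run your enzyme with old and fresh peroxide side by side. I'd expect the fresh one to return to about 80%.

If verified peroxide doesn't restore activity, swap in your labmate's buffer and substrate one at a time, checking the pH and that the lauric acid has dissolved. From now on, make the working dilution on the day and keep it dark on ice.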